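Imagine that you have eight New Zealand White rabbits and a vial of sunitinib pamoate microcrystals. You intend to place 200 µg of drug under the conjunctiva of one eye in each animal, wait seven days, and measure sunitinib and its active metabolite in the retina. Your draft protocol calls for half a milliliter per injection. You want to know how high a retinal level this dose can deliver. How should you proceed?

Most of us would be happy with that half milliliter. The drug has to cross the sclera, so why not cover plenty of it? Yet you should expect about five times the retinal level at one week if you put the very same dose in five microliters. In rats, the gap between five and a hundred microliters is around twentyfold. Volume is the line to change in your protocol.

Why does it happen? Perhaps a spread-out depot gives up more drug to the blood vessels and lymphatics of the conjunctiva. That idea is untested. Perhaps a big bleb just leaks back out of the needle hole. Happily, going small helps whichever is true.

So let us make the dose fit. First, look at your particles. If they are 50% drug, you need 400 micrograms of solids, and in five microliters that is 80 milligrams per milliliter. If they are only 7% drug, you need about thirty-five microliters, so get the richer particles.

Second, suspend them. Saline with 0.04% polysorbate 80 and 0.5% methylcellulose will do. Please don't prepare it the evening before, because within a day polysorbate can dissolve your crystals or make their sizes uneven. Mix when the rabbit is ready.

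Third, inject all of it through a 27-gauge needle. Toward the back of the eye is a workable place for a retinal target, though it has no proven edge over other sites. Should the needle clog or the doses vary, add the least vehicle that cures the trouble.

Remember how far this goes. It holds for this formulation, at one week, in albino rats and rabbits. It doesn't settle the ideal volume, total exposure, efficacy or tolerability, and with another drug or a pigmented eye you would compare volumes first. Your rabbits are albino and your endpoint is day seven, so cross out five hundred and write five.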